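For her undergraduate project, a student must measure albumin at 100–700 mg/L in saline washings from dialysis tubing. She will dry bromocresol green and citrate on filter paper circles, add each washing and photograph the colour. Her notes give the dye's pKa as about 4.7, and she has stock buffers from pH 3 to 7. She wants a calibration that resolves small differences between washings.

Question 1. Most people would first try pH 4, below the pKa, to obtain a yellow blank. Why might that disappoint?

Answer. Resolution depends on how much the colour changes with protein. On paper, pH 5 can give two to three times the slope. The mechanism is uncertain, but the wetted spot need not share the stock buffer's pH, so solution reasoning is a poor guide.

Question 2. How should she select the pH?

Answer. She should dry 2.5 mM dye in 10 mM citrate at pH 5, with pH 4 and 6 for comparison. Triplicate calibrations, read in the red channel after 15 minutes, belong in a single session. She then weighs slope, linear range and detection limit, taken as 3.3 intercept standard deviations over the absolute slope. Although pH 6 may be steepest, it may lose linearity at her low concentrations. Evidence for these optima is sparse, which makes this check necessary.

Question 3. Would tenfold stronger citrate be safer?

Answer. No, excess buffer weakens the response and can curve it. She should test modest increases and confirm accuracy with spiked washings.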